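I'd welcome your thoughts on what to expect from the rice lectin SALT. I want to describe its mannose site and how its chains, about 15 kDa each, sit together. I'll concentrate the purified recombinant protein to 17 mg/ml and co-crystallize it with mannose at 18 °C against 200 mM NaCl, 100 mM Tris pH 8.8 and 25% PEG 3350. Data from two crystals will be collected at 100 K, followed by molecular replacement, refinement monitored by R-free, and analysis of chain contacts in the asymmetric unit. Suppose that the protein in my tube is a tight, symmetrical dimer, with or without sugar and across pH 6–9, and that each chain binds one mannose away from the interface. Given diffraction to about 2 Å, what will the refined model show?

You should see the same symmetrical dimer that is in your tube, about 30 kDa in all, with its chains related by a twofold axis and one mannose on each, away from the interface.

Could the lattice give you a different pairing? Crystals always create extra contacts, and those can mislead when a protein associates weakly or changes state in the crystallization solution. Here, though, 17 mg/ml is roughly 1.1 mM in chains, far above the dissociation constant of a tight dimer. Your pH of 8.8 is within its stable range, sugar doesn't affect the association, and PEG with 200 mM salt is a mild precipitant. The crystal will be built from ready-made dimers, and their interface should stand out from the packing contacts by its more extensive, complementary surface.

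The asymmetric unit might contain one dimer, several, or a single chain whose partner is generated by a crystallographic twofold. Display the symmetry mates when you analyse contacts, and you will recover the same dimer in each case.

SALT is a jacalin-related lectin, so each chain should have a beta-prism fold made of three four-stranded sheets, with the sugar in a shallow pocket among the loops at one end. At about 2 Å, with enough mannose to fill the sites, the difference density should define the ring and the orientation of its hydroxyl groups. I'd expect the usual pattern for this family, with a conserved aspartate hydrogen-bonding to O4 and O6, and backbone amides from the neighbouring loops contacting O3, O5 and O6. You should also see ordered waters, although hydrogen bonds will be inferred from distances and angles. A well-refined model would typically have an R-free of roughly 0.20 to 0.25.

That will let you describe both the residues that hold the mannose and those that join the two chains.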